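Have you ruled out a method because it ought to ruin your signal? Eye researchers may avoid formalin for fear of leaching out drugs. Yet brief fixation makes pigmented rat eyes easier to dissect and, for unclear reasons, can cost little drug.

Fly researchers may insist on imaging metabolite sensors live. However, relative differences between genotypes remain visible in briefly fixed brains, possibly because the sensors hold their conformation. Both groups risk forgoing a useful treatment to protect information that would have withstood it.

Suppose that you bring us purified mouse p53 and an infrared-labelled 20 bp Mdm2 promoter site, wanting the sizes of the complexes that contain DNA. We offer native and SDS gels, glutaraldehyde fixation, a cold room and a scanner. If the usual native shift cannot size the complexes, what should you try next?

The option best suited to sizing is also the one that looks fatal to the signal, and such appearances often mislead. SDS is your formalin, and the probe is your drug or sensor reading. Avoiding it could leave you endlessly adjusting native gels.

Although glutaraldehyde links duplex DNA poorly, mildly fixed p53 keeps short probes through cold SDS-PAGE. We don't know how. Bind up to 2.5 µg protein and 250 ng DNA in 50 µl for 15 minutes at 25°C, then fix with 0.025% glutaraldehyde for 20 minutes. Run unheated on a 4–12% MOPS SDS gel at 4°C. Scan, stain and overlay, looking for DNA near 260 kDa and at higher multiples.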